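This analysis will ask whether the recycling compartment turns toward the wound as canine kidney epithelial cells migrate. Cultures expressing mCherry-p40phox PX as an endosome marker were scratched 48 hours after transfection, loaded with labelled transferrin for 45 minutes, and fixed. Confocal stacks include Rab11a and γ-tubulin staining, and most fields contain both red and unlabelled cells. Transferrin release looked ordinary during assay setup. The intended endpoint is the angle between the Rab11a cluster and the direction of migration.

The endosome marker has been binding PI3P in these cells for two days. By sequestering that lipid, it can act like a Vps34 inhibitor and abolish the cluster whose angle we want. Ordinary release offers no reassurance, since transferrin can apparently return directly from early endosomes.

Before measuring angles, we will establish whether a cluster exists.

1. We will define a juxtanuclear zone as a 90-degree sector facing the centrosome and extending half a nuclear diameter, with separate subnuclear and peripheral zones.
2. We will divide each zone's background-corrected Rab11a by the cell total and calculate three-dimensional Manders overlap of transferrin with Rab11a.
3. We will compare red cells with unlabelled neighbours and with new cultures expressing mCherry alone or non-binding PX R57Q.
4. We will plot both measures against mCherry brightness, since faint cells may also be affected.

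The probe effect rests on mainly qualitative fibroblast evidence, so these controls must decide whether it applies to kidney epithelium. If it does, orientation will be scored only in probe-free cells.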